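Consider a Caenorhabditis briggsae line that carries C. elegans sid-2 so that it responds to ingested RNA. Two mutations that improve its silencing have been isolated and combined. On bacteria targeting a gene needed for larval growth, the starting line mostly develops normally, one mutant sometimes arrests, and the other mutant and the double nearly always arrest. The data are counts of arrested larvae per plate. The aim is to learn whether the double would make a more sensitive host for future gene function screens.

The design follows from what an arrest count measures.

Mix density-matched RNAi and empty-vector cultures, and define the dose as f = RNAi volume / total volume. As a simple model, suppose an animal arrests when s × f exceeds a threshold T, where s is its silencing efficiency. Each animal then has a critical dose, c = T/s, and penetrance is the fraction of animals whose c lies below f.

Complete arrest at f = 1 says only that nearly all values of c are below 1. It does not say how far below. Because the starting line mostly escapes, its values lie above 1, and a moderate gain in efficiency may bring them only just under it. Genetically identical animals may also have similar values. If these cluster between two thirds and 1, replacing a third of the culture releases almost every animal. A series of 1, 1/2, 1/4 and 1/8 then crosses the whole transition in its first step.

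Therefore, pilot f = 1, 0.85, 0.75, 0.67 and 0.50 on the more sensitive single mutant, adding the double if possible.

A more efficient double has lower critical doses and keeps arresting where that parent has just stopped. So choose the largest f that leaves about 5–20% of the parent arrested. If adjacent mixtures straddle that range, test between them or try the weaker on the double. Go below 0.50 only if arrest is still high there.

A steep curve magnifies dosing errors, so compare the double and both singles on one batch of plates. Use a moderate temperature and vector-only controls for each genotype. Change f if all strains lie at one extreme, and confirm with a second, inherently weak clone.

The threshold is a likely explanation, and the range rests on slight evidence from C. elegans, so the pilot must establish it in this species. A clone that fully affects the starting line may have much lower critical doses and still warrants a wide series.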